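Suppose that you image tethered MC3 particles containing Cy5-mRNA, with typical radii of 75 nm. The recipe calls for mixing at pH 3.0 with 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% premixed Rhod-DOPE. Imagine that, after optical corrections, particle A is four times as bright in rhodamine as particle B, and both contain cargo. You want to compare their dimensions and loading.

**How much larger is A's radius?**

It is about 1.6 times B's. Premixed Rhod-DOPE reports volume in these particles, so take the cube root of four. Assuming a surface label would wrongly give two.

**How should their Cy5-to-rhodamine ratios compare?**

They should be nearly equal, because both signals grow roughly with radius cubed. The ratio measures cargo per unit volume.

**How would you obtain a signal proportional to area?**

Formulate with 0.35 mol% Atto-488-DMPE-PEG in place of the same amount of unlabelled DMPE-PEG, and read area from that channel.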